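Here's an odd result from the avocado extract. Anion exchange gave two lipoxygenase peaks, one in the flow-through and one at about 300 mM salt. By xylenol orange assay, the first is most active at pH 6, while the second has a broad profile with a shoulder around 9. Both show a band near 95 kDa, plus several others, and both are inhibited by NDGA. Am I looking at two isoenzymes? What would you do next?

Two isoenzymes are plausible, but I'd first rule out one enzyme splitting between fractions. Flow-through activity often comes from overloading, excess salt in the sample or, with avocado, enzyme carried through in lipid. The 95 kDa band and NDGA inhibition fit lipoxygenase but can't distinguish forms, and NDGA, being a reductant, can also interfere with the assay.

Desalt both peaks into starting buffer, spin off any lipid and rerun each separately at low load on a clean column. If the first now binds and elutes near 300 mM, the split was probably an artefact. If both keep their positions, you have distinct forms, although proteolysis could still produce those, so include protease inhibitors.

Next, repeat the pH profiles side by side in overlapping buffers, following diene formation at 234 nm with about 100 µM linoleate and boiled controls. Keep the Tween concentration constant. Linoleate dissolves better at alkaline pH, which could create your shoulder. So could using a single xylenol orange standard curve, since the same hydroperoxide can give more colour in Tris at pH 9 than at 8, despite the reagent's acid. Run standards in each buffer at each pH and recalculate both profiles. Citrate or phosphate can also distort the response. If the shoulder persists, try a shallower gradient, as that peak may contain two activities.

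The strongest evidence would be LC-MS/MS of both 95 kDa bands showing distinct sequences. Without that, native PAGE with activity staining and the ratio of 9- to 13-hydroperoxides by HPLC would make a good case. Meanwhile, call them two activity peaks.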